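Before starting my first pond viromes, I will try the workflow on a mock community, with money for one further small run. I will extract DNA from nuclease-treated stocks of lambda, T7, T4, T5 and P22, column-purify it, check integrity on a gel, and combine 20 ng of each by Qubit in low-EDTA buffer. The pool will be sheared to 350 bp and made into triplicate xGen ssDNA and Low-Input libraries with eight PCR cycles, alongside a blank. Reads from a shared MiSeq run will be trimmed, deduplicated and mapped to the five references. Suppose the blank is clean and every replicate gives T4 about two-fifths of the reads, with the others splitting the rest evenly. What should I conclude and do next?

Equal masses should give about 20% of the reads each, so 40% against 15% means T4 is roughly 2.7-fold overrepresented. Genome length is tempting, since T4 makes up about two-fifths of the combined references, but that would apply to an equimolar pool, and T5 would then be high too. The clean blank argues against contamination, and eight cycles followed by deduplication leave limited room for amplification bias. A preference for AT-rich DNA should also lift T5 somewhat.

My triplicates all come from one pool, so they would faithfully repeat any error in making it. I only know the masses are equal because Qubit says so, and its standard is ordinary DNA. T4 carries glucosylated hydroxymethylcytosine in place of cytosine, unlike the standard and the other four phages. If that reduces dye binding or fluorescence, I would underestimate the stock and pipette in too much. One high genome with four even ones fits this well, although I am unsure the effect is large enough to explain everything. My integrity gel would not settle it.

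The modification could affect library preparation too, but I would expect bulky sugars to hinder the enzymes and lower T4's share, if anything. The risk is that I spend my last run fixing a workflow that accurately reported an uneven pool.

I will hold that run and remeasure the five stocks by A260, which should be much less affected by the sugars, provided the spectra are clean. If T4's absorbance-to-Qubit ratio is around 2.7 times the others', I will recalculate the expected shares and take the workflow unchanged to the ponds. If the ratios match, library bias remains open, and that is where the remaining run should go.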